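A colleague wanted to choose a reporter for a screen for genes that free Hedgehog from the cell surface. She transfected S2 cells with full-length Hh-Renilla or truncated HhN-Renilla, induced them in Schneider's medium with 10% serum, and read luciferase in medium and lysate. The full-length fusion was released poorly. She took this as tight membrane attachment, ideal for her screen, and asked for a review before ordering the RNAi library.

Lysate luminescence counts uncleaved Hh precursor as well as mature protein. Cleavage consumes cholesterol, which fly cells cannot make and serum may undersupply during overexpression. Her supposed surface pool could therefore be largely precursor in the endoplasmic reticulum, and her screen could end up finding genes that affect maturation.

Before ordering, she should pilot water-dispersible cholesterol at 0, 0.5×, 1× and 2× the supplier's strength for both constructs, with a carrier-only control if possible. Supplementation should start after transfection and continue through induction. Five days beforehand is a workable lead.

She should blot lysates for the signalling domain and calculate f = processed/(processed + precursor) from the bands near 56 and 80 kDa. The screen should use the lowest dose at which f plateaus and cells stay healthy, in every medium change.

If cholesterol was limiting, both f and the medium-to-lysate activity ratio will rise for full-length Hh, while HhN release will not. Any remaining gap still does not measure anchor strength, because the constructs traffic differently.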